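# Citrate in MS medium and seedling metal comparisons

## How does citrate change a metal comparison?

In 10-day Arabidopsis seedlings on Murashige and Skoog (MS) plates, iron falls as citrate rises from 0 to 100 µM. Citrate also affects genotypes differently: the transporter mutant *wbc19* has no clear zinc deficit at this age without citrate, but adding citrate brings one out. Sharing a medium therefore does not cancel the effect. How citrate acts is unknown.

Standard MS has no citrate, but one commercial premix reportedly contains 50 µM. On that premix, this mutant can have roughly half the control's zinc. A single early harvest can also mislead, because the mutant's total zinc per plate is about half the control's by day 13 even without citrate.

Whether other premixes contain citrate, or other mutants or species respond similarly, is not established.

## Can I keep my premix?

Check its full formulation for citrate, including ferric citrate. If absent, keep the premix. If present or undisclosed, compare mutant-to-control metal ratios on premix and on lab-made MS with and without citrate. If ratios hold throughout, keep it. If they shift with citrate, report a conditional phenotype. If only the premix differs, look for another ingredient.

If you cannot run this check, name the product and limit your conclusion to that medium and seedling age.

## How do I prepare a defined medium?

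A workable approach, though not a proven better one, is to make MS from individual salts and add citrate separately. Use the standard salt amounts, in mg per litre:

- The macronutrients are NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170.
- The micronutrients are H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.
- Iron comes from FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

Split one batch, add citrate to 0, 50 and 100 µM, and adjust each portion to pH 5.7. Grow every genotype on each.

## When should I harvest, and what should I conclude?

Harvest all genotypes at day 10 and again around day 13. For each of three replicates, pool about 200 seedlings at day 10 or 100 at day 13. Rinse four times in distilled water, dry for three days at 75°C, weigh and measure metals by ICP-MS. Keep totals distinct from concentrations.

Test the genotype-by-citrate interaction at each age. If a difference appears only with citrate or only later, report it with those conditions rather than dismissing it as an artefact.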